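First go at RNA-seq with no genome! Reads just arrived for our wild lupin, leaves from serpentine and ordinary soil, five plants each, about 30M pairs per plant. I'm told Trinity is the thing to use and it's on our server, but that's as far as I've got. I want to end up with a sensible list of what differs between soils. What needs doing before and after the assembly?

Trinity suits this well. Make one assembly from all ten plants so counts are comparable.

1. Trim with fastp and ask whether the libraries are stranded.
2. Assemble with default normalization, adding --SS_lib_type RF for dUTP libraries. Allow roughly 200 GB RAM and several days.
3. Aim for about 80% or better BUSCO completeness and read mapping. Isoforms make high duplication normal.
4. Annotate with TransDecoder, DIAMOND and eggNOG-mapper. Remove microbial and insect contigs, which can mimic soil effects. Also drop rRNA contigs, identified with barrnap or BLASTN, since uneven rRNA carryover could do the same.
5. Quantify each plant's unnormalized reads with Salmon, then summarize to genes with tximport.
6. Keep genes with ten counts in at least five plants, inspect a PCA, and run DESeq2 at FDR 0.05, followed by GOseq.

If these were wild-collected, differences also reflect site and population.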